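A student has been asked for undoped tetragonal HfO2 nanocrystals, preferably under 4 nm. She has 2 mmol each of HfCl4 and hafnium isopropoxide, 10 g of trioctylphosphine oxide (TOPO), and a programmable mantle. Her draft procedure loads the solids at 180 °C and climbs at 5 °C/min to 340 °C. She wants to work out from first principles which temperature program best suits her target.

The climb from 200 to 340 °C takes 28 minutes, with both precursors present throughout. Its consequences follow in three steps.

First, bulk hafnia prefers the monoclinic structure. Surface energy can favor the tetragonal one, but the surface-to-volume ratio of a sphere is 6/d, so that advantage requires a small diameter d.

Second, crystals that nucleate during the climb apparently grow along one axis and become monoclinic rods. Capping the final temperature cannot prevent something that starts below the cap.

Third, the precursors must therefore skip the climb. She should heat the degassed TOPO by itself under argon, premix the solids in a glovebox, and tip them in together once it reaches 340–390 °C. She needs vigorous stirring, an argon counterflow, a hood and a shield. Both ends of that range give tetragonal dots, and 390 °C suits her because they come out slightly smaller. Two hours is a starting hold to refine with aliquots.

This mechanism is inferred, so she should confirm the phase by diffraction and look for TEM aspect ratios near 1.3.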